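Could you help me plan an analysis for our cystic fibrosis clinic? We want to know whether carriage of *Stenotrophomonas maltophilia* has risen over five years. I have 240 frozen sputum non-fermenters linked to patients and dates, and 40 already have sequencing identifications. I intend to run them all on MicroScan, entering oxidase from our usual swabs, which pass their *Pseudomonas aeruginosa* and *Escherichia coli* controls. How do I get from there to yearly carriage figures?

Verify the swabs on *S. maltophilia* itself before counting carriers. Some oxidase products read this species as positive, and that entry alone can make MicroScan name another non-fermenter. You would lose carriers while both clear-cut controls kept passing.

1. Buy a second oxidase product from a different manufacturer.
2. Run both on your controls and ideally at least ten confirmed *S. maltophilia* from outside this collection. This matters most, and one strain could easily miss the problem. Use the same overnight blood agar culture for both, observing each product's reading time.
3. Choose the product that reads these isolates as negative while detecting the positive control. Freeze a discordant isolate for checking new lots.
4. If you must keep swabs that give unexpected positives, confirm every positive with the other product. That keeps staff blind to the sequencing names.
5. Write down now that the better-verified product settles disagreements. Log both readings, and never choose an entry to fit the sequencing. Retain positives confirmed by both, because some strains really are positive.
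6. When a sequenced isolate is misnamed, check oxidase with the second product before repeating its panel. Recalculate the biotype with the wells unchanged. Recovery of the right species at 85% probability or higher implicates the oxidase step.
7. Report products, lots and accuracy in the sequenced subset before and after retesting, listing oxidase errors separately from panel errors.

Then, for each year, divide the number of patients with at least one *S. maltophilia* isolate by the number cultured. Apply the same oxidase rule to every year, and check that isolates were archived consistently.

The evidence for this product effect is thin, its cause is unknown, and these precautions are not a validated protocol. Your own disagreement rate in step 2 will indicate how much it matters for your clinic.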